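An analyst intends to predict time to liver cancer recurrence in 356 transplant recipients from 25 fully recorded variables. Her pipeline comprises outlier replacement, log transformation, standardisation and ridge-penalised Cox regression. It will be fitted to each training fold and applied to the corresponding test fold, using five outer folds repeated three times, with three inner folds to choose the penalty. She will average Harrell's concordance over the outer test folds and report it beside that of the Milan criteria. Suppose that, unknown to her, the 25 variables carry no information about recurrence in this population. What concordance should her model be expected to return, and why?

Harrell's concordance asks how often, among comparable pairs of patients, the one who recurs earlier was given the higher risk score. If the variables carry no information about recurrence, a score built from them will order new patients correctly about half the time, however well it fits the training data.

The main way to beat that spuriously is leakage, so I'd check whether outlier replacement, standardisation or tuning sees the test patients. Here they don't: the whole pipeline is fitted within each training fold, and the penalty is chosen in inner folds. Even standardising on the full dataset would have little effect, since it uses no outcomes. Averaging concordance within folds also avoids comparing scores from differently fitted models.

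The other consideration is chance association in this particular cohort. If roughly 50 to 70 patients recur, each test fold holds only 10 to 14 events, so individual folds could easily give 0.4 or 0.6. The average will be steadier, although the repeats reuse the same patients and cannot remove the cohort's quirks. That could move it by several hundredths, but is very unlikely to produce something like 0.7.

She should expect a concordance of about 0.5, with her observed average probably falling roughly between 0.45 and 0.55. Tuning will tend to favour heavy shrinkage, and the small coefficients left will rank test patients by noise. The Milan criteria would also score about 0.5 if their inputs are among these uninformative variables, and could otherwise do better.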